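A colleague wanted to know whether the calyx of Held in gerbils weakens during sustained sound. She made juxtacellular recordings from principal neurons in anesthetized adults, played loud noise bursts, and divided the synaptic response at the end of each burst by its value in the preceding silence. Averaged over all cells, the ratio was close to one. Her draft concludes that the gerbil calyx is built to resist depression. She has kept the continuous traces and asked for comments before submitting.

The conclusion needs one more measurement: how fast each cell fired in silence. Spontaneous spikes also release transmitter, so her baseline may already be depressed. In a simple depletion model,

evoked/baseline strength ≈ (1 + fτ × spontaneous rate) / (1 + fτ × evoked rate),

where f is the fraction depleted per spike and τ is the recovery time constant. A busy cell can give a ratio near one even if its synapse depresses readily.

She should count pre-sound spikes in every cell and confirm that the noise drove firing well above that rate. Using the EPSP's maximum rate of rise, she should divide the mean over the burst's last 50 ms by baseline, plot this against spontaneous rate, and report cells below and above 20 Hz separately.

If quiet cells depress, pooling hid it. If well-driven quiet cells stay flat, her claim gains support. Without quiet cells, the question remains open. The cutoff comes from limited mouse data, and tonic depression is an inferred explanation, so her own plot must show whether either applies to gerbils.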